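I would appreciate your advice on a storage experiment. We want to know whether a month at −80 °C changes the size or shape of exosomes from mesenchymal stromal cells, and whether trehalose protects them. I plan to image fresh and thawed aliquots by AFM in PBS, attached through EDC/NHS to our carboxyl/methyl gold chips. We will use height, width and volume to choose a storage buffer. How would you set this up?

Those measurements come only from vesicles that attach, in the form they take once attached, so the support contributes to every reading. Some exosomes attach less and measure lower on your type of gold than on poly-L-lysine/glutaraldehyde mica. Their volume-equivalent diameter is about halved and fits electron microscopy less well. You cannot assume such an error cancels between fresh and frozen samples.

Treat freshly cleaved mica with 100–200 µL of 0.01% poly-L-lysine, then 100–200 µL of 0.2% glutaraldehyde, then 15 µL of exosomes. Give each 30 minutes and rinse with PBS at pH 7.2. Image in PBS within 24 hours, using the same tapping settings throughout.

Record counts, height H and tip-corrected half-height width D, and estimate diameter as (D²H)^(1/3). Even on this mica, expect heights around two-thirds of widths, so flattening alone is no sign of freezing damage. Confirm any size shift by electron microscopy. Run every group on the coated mica, and choose the buffer that keeps thawed vesicles closest to the fresh ones.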